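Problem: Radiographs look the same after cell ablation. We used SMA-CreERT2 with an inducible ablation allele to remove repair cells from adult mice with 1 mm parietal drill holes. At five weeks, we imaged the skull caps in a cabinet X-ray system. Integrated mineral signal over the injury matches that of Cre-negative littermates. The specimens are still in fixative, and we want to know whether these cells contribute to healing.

A radiograph sums the skull's whole thickness. Roughly 60% of repair bone grows on the dural side, which this driver largely spares, so that bone and the old cortex can mask a real loss.

Decalcify the caps, cut central sagittal sections with at least 0.5 mm of flanking bone, and stain with H&E. Following the cement line, outline new bone separately on the outer surface, leading edge and dural surface. Compare per-mouse areas between genotypes wherever injured reporters given identical tamoxifen show recombination, usually the first two sites. Use dural bone as an internal comparison.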